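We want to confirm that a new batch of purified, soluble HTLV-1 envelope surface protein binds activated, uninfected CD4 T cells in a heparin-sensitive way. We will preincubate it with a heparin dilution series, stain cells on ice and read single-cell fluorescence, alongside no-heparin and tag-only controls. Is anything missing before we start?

Best answer: With a many-sited competitor, I ask whether it can get at its target. A surrounding matrix may hide the target and give the competitor something to glue to nearby cells. That is probably why heparin added to intact HTLV-1-infected cells increases their contacts with plasmacytoid dendritic cells, and the resulting interferon, without noticeably affecting transmission.

That explanation requires a virus-bearing matrix, however, and your tubes contain none. The protein is purified and in solution, so heparin can reach it before it meets a cell.

Run the series as written. Subtract the tag-only background, normalise to the no-heparin sample, and read a dose-dependent fall as ordinary competition.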